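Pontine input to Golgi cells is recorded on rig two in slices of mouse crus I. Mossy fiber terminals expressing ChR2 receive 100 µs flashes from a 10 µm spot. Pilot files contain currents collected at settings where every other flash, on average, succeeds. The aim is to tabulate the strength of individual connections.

The light falls directly on terminals at threshold, where successes can be late, jittery and miniature-sized, roughly 40% of unitary amplitude.

1. Step up the energy at each terminal, collecting 80–100 trials per level, because thresholds differ widely.
2. Measure at the lowest energy where success amplitude and failures plateau with tight timing, since weaker flashes may evoke only partial release.
3. Verify that shifting the spot about one diameter abolishes responses, because isolation depends on its small size.
4. Compare threshold and plateau amplitudes yourself, as not every lab sees this difference.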